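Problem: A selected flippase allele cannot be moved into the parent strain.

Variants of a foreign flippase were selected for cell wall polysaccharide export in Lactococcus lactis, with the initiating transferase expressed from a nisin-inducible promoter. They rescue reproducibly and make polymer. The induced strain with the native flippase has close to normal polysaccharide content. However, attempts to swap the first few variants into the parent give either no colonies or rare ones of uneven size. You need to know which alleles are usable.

Likely cause: The variants may be too weak to support growth when initiation is natively regulated. This can affect most of a collection. Your polysaccharide control shows what an efficient flippase delivers, and a small shortfall there does not imply a small step up in demand for a poor one. The rare colonies may carry suppressors.

Remedy: Separate strain construction from the survival test.

1. Leave the parent's initiating transferase untouched, and add an inducible native flippase at another site.
2. With inducer present, exchange the resident flippase coding sequence for each variant, retaining the promoter and ribosome-binding site. Include every allele, since the first few do not predict the others.
3. Spot serial dilutions with and without inducer, using the native and unmutated foreign genes as controls. An uninduced-to-induced count ratio near one indicates rescue. Note colony size as well.
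4. Remove the inducible copy from passing strains to rule out leakage, and recheck polymer production.

List the alleles that work in the parent separately from those that work only in the nisin strain.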